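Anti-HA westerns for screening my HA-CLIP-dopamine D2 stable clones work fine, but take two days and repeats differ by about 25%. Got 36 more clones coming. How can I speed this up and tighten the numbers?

I'd screen live cells through the CLIP tag. An impermeant dye gives you surface receptor levels in about three hours and removes the variation from lysis, transfer and antibodies.

Seed about 30,000 cells per well in triplicate on black, clear-bottom, poly-D-lysine-coated 96-well plates. The next day, label with 2 to 5 µM CLIP-Surface 547 or 647 in complete medium for 30 to 60 minutes at 37°C. Wash gently three times, including Hoechst in the first wash for ten minutes, and read in HBSS. Subtract labeled parental cells and normalize to Hoechst. You'll need two plates, so put the same reference clone on both, and try known high and low clones first to check sensitivity.

Flow cytometry with the same label is better if the signal is dim. It's also worth running on your finalists because it reveals mixed populations. If you prefer gels, lyse the labeled cells and scan the gel directly for fluorescence.

Don't be surprised if the ranking differs from your westerns. They include intracellular receptor, and on some constructs with extracellular HA, anti-HA misses the mature, glycosylated form. Your 25% scatter is ordinary for blots, but if the rankings clearly disagree, probe identical lysates with anti-HA and an anti-SNAP antibody that recognizes CLIP. If only the latter shows an upper receptor band, rescreen your earlier clones with the dye.

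Freeze a few low, medium and high expressers early, then confirm them with a quinpirole response, since the brightest clone isn't always best for pharmacology.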